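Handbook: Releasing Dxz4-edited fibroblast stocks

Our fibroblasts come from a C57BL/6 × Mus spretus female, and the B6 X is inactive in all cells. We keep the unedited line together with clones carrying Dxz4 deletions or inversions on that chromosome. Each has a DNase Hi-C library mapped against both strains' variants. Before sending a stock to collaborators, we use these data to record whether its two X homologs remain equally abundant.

1. Start with deduplicated pairs scoring at least 30 for mapping quality at both ends, so that placements are trustworthy.
2. Discard every pair whose ends share a chromosome name, including B6 X–spretus X pairs. Only interchromosomal contacts should remain, because contacts within the inactive X can make a normal stock appear to have 10–20% too much of it.
3. Call each end B6 or spretus from its own variants, since its mate lies on another chromosome.
4. Calculate (B6 X / spretus X) / (B6 autosomal total / spretus autosomal total) to remove strain mapping bias. Omit clearly skewed autosomes, which may be aneuploid.
5. Never substitute division by the unedited line for step 2. A refolded clone can be more inflated than its parent, and the remainder would look like a gain.
6. Record the stock as balanced if it falls among the normalized autosomal ratios. An excess seen only with all pairs suggests an artifact.
7. Attach X-paint FISH counts, because this ratio misses 2:2 cells and is unproven for small subpopulations.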